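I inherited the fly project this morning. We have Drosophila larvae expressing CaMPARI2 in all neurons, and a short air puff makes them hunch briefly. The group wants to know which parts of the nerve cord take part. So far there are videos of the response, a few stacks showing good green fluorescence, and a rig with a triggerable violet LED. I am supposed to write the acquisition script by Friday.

I should start each 250-ms flash of 405-nm light about 750 ms after the puff. My instinct was to chase the hunch before the calcium fades, but CaMPARI2 seems to need time to become convertible. Flashing at 250 ms risks faint labeling that differs from larva to larva.

The 500-750 ms window is borrowed from zebrafish, though, and not every lab finds the same thing. I'll pick my expected regions now, try 250, 500, 750 and 1,000 ms on about ten larvae apiece, and keep whichever labels them strongly and reliably.

The script needs roughly 100 puffs, 45 s apart. I'll meter the LED, taking 1.1 W/cm² as my starting point. Controls get everything the same, except that their flash finishes as the puff arrives. For each registered region, I'll take R as red/green and compute log2(R / median control R).

My other worry is that fly larvae avoid violet light. I need matching hunch rates under both schedules. If the flashes distort the behavior, a marker that needs no light may suit us better.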